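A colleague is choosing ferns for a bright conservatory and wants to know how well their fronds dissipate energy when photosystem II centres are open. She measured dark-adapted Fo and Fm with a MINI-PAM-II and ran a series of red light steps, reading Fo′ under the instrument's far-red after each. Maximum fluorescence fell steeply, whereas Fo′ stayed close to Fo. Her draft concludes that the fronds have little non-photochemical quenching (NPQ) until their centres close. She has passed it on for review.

Most people would start as she did, by looking at how far Fo′ falls below Fo. However, built-in far-red can make the measuring light slightly stronger, which raises Fo′ even though the frond has not changed. The true drop is so small that an error of a couple of percent can conceal a quarter or more of the quenching. Her conclusion should wait for the following work.

First, and above all, she should place an inert fluorescent standard under the probe at her original settings and switch far-red on and off. This gives g = signal on / signal off. A non-fluorescent blank will reveal any additive offset. A frond is unsuitable because far-red alters its centre closure. Unless g is 1, every reading made under far-red must be divided by g.

Next, she should remove the photosystem I background from all readings, either measuring it for her detection band or trying a range around 30% of Fo. Ignoring it also lowers the estimate.

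She can then compare NPQopen = (Fo/Fo′ − 1) × Fm/Fo with NPQclosed = Fm/Fm′ − 1. The Fm/Fo multiplier is essential, being about five or more in healthy tissue. Fo′ must be measured, since calculating it from Fm′ presupposes equal quenching.

Finally, she needs a cross-check, because NPQ can relax during reopening. After each light step and ten seconds of far-red, she should record F′ immediately before a saturating pulse and Fm′ during it, then repeat every 30 seconds over five minutes of recovery. Regressing Fm/F′ − 1 on NPQclosed gives the open-to-closed ratio as the slope, from nearly simultaneous readings. It should match her direct ratio, with an intercept near Fm/Fo − 1. Centres must be almost fully and equally open, so readings under actinic light are excluded. Each frond needs its own fit, since photoinhibition and state transitions can shift intercepts.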